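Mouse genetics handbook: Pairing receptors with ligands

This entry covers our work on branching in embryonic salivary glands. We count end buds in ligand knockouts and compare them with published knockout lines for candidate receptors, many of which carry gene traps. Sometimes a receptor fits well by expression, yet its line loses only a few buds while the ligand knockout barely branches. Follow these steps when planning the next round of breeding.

1. Postpone double knockouts. Splicing around a trap can leave enough receptor to support branching, which makes any enhancement ambiguous.
2. Blot embryonic glands with wild-type and, if available, confirmed null controls, because published knockouts can retain protein.
3. If doubt persists, obtain a coding deletion and verify protein loss, since only complete loss shows the receptor's full contribution.
4. Compare penetrance and severity across both alleles, the ligand knockout and wild type. Pursue redundancy only if the verified null remains milder, because otherwise there is no gap to explain.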